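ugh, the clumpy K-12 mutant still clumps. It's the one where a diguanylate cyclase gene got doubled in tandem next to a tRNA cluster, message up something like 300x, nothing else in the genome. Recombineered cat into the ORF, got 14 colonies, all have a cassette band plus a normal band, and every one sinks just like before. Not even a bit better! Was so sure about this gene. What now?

Your gene is still the best suspect. You probably knocked out one copy and left the other working, which gives exactly those two bands. Doubling alone can't explain 300x, so I'd bet the duplication put one copy behind a strong tRNA promoter, and that's the one to hit.

Why would all 14 miss it? Even identical copies can yield knockouts at very unequal rates, for reasons that aren't clear, so map these before picking more. Check that your homology arms fit both copies, too. There could also be more than two copies, or mixed colonies, since clumps don't plate as single cells.

1. Vortex hard, restreak a few on chloramphenicol and repeat the PCR. Losing the normal band means they were mixed or the duplication collapsed.
2. Check read depth for copy number, and inspect the duplication junction for the promoter. PCR all 14 from cat to the junction and outer flanks to see which copy you hit.
3. If it's always the quiet one, go back to the clumpy mutant and try replacing the junction copy, anchoring one 50 nt arm on the tRNA side. Alternatively, replace the whole array using unique outside flanks, provided you retain any essential genes and tRNAs.
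4. Confirm the junction is gone, then check message and settling alongside both parents.
5. If you can't recover that knockout, compare GFP reporters carrying the junction region, the native promoter and no promoter, checking that they grow similarly. A stronger junction signal implicates that copy, though proof still takes a knockout.

Meanwhile, express the phosphodiesterase PdeH (YhjH) from a plasmid. If clumping stops, c-di-GMP is responsible. I'd only abandon your gene if clumping survives with its message back to normal, and then I'd check phase-variable Ag43 (flu).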